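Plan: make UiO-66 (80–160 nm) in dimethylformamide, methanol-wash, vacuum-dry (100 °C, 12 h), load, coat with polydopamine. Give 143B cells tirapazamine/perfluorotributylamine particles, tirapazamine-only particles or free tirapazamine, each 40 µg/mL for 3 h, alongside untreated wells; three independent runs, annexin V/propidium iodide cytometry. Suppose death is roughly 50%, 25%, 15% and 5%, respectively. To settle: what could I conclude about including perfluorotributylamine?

The comparison that matters is between your two particle preparations, so I would ask what else differs between them. The first candidate is tirapazamine dose, because equal particle mass does not guarantee equal drug. To explain 50% against 25% death, the combined particles would probably need to deliver roughly twice as much. Perfluorotributylamine adds mass and competes for pore space, which should, if anything, leave less tirapazamine in each 40 µg. It could improve drug retention during coating or alter uptake, but those would still be consequences of including it. The free drug is a different matter: 40 µg/mL is about 225 µM, well above what the particles carry, so that arm is not dose matched.

I also considered residual dimethylformamide, which might not cancel if loading displaced it differently in the two preparations. Even if it made up a tenth of the particle mass after washing and drying, you would have only 4 µg/mL in the medium, roughly a thousandfold below concentrations that harm cells acutely. It cannot plausibly account for the gap.

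Finally, the extra death need not involve tirapazamine activation. Perfluorotributylamine is chemically inert and unlikely to kill a quarter of the cells at this dose, but you have no drug-free particles containing it to show that. Nor does annexin V/propidium iodide staining tell you whether oxygen levels changed.

You could conclude that including perfluorotributylamine makes this formulation more cytotoxic to 143B cells, roughly doubling death at equal particle mass under these conditions, or raising it from 20 to 45 percentage points above background. Report the measured tirapazamine loading of both preparations with that result. If you also want to claim synergy or enhanced hypoxic activation, add perfluorotributylamine-only and empty coated particles, and measure cellular oxygenation.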